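The fluorescent products turn up in the spent medium. That stays with me from reading about sulfatide, a lipid fed to cells in tagged form to follow its breakdown. Cells export most of the products, so analysing cells alone makes turnover look slow. More generally, an apparent shortage may reflect which compartment I kept.

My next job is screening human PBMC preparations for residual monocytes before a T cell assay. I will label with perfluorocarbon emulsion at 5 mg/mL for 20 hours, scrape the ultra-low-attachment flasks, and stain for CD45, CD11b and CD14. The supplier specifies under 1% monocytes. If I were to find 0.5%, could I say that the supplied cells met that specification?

I would be judging the input from whatever I managed to retrieve, and anything that settles elsewhere drops out of that judgement. My equivalent of the spent medium is the emptied flask, where labeled monocytes may remain stuck. The error would run toward false purity, so I could pass a batch that arrived with 6% monocytes. However, saving the leftovers may not suffice here. Uptake might also pull CD14 inside cells that I do collect, and neither mechanism is established.

I couldn't sign it off, then. Overnight labeling can depress the CD11b+CD14+ fraction roughly 8- to 17-fold without denting viability, even after scraping low-attachment flasks. I should anticipate just 5–12% of the unlabeled frequency, though that is too uncertain for back-calculation. I'll test the specification on arrival and carry an identically cultured unlabeled control. For the labeled cells, I'll check monocyte recovery separately, using absolute counts, a cold EDTA flask rinse, and CD64 with HLA-DR.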